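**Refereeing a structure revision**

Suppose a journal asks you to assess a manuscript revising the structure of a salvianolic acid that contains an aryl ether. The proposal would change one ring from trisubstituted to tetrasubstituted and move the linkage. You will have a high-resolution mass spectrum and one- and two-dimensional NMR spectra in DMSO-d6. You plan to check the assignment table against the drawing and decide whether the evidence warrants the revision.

1. **Audit the C–H count, and request a D2O rerun if it is short.** Take the hydrogens in the MS formula, deduct OH and COOH, and compare with the integrals. For any deficit, ask the authors to add a few microlitres of D2O to the same DMSO-d6 tube and reacquire without changing the settings. In salvianolic acid O, this reveals an aromatic and an oxymethine proton that are otherwise invisible. Broadening may account for their absence. Missing the aromatic one can make a trisubstituted ring look tetrasubstituted, which is exactly the change proposed.

2. **Do the arithmetic for both structures.** An extra hydroxyl in a drawing can absorb a missing C–H on paper. Look also for a splitting whose partner is absent from the table, since that points to an unlisted proton.

3. **Ask for integrated spectra from before and after the addition.** Authors normally use D2O to see what vanishes and can overlook what appears. Broad new singlets belong in the count. The behaviour of acid O need not carry over to their compound, so present the request as a test of the assignment.

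4. **Check the carbons through their correlations.** Recovered C–H sites can still be absent from the ¹³C spectrum. Request shifts from HSQC and HMBC, initially at room temperature. Accept 328 K spectra for remaining gaps, but the case for warming is too thin to insist on them.

5. **Judge connectivity after the count is complete.** HMBC should join the units, and NOESY should place the ether. Have the authors include recovered protons, because in acid O those are the ones whose cross-peak fixes the linkage.

6. **Make the recommendation.** If well-supported assignments already satisfy the formula, assess the revision on its correlations. If hydrogens remain unaccounted for, recommend major revision and require the D2O recount.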